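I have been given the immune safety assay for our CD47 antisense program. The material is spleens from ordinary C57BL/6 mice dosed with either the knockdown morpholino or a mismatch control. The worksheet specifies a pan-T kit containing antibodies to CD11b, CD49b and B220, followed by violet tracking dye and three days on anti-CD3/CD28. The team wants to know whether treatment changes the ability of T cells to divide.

I should add CD3, CD4, CD8 and NK1.1 staining for both treatment arms, once after isolation and once at collection. Although these mice are genetically normal, lowering CD47 in the animal may alter NK development. The kit cannot catch young NK cells that lack CD11b, CD49b and B220, and CD47-deficient spleens hold more of them. They also divide alongside activated T cells, more strongly when CD47 is deleted. If I scored all live cells, I could report their division as a drug effect on T cells.

For each animal, I'll record the share of live singlets that is CD3+ and the share that is CD3−CD4−CD8−NK1.1+, using whole spleen to place the gate. My seeding count will be the intended T-cell number divided by the CD3+ fraction. On day three, I'll read the dye in NK1.1-negative CD4+ and CD8+ gates, because activation dims CD3.

I can't predict how much carryover our degree of knockdown will cause, so these stains must tell me. If the arms differ, I'll sort T cells from both and repeat before signing off.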